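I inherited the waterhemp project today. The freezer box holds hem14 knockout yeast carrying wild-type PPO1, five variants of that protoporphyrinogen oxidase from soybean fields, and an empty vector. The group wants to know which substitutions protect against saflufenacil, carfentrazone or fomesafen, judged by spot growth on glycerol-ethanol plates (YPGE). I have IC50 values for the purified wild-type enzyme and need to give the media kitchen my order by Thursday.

My first thought was one recipe with each compound a little above its IC50. But plates can require 200–600 times that concentration, and if wild type grows, all five variants will look protected. A shared pH is also a problem, since acidity strengthens saflufenacil and weakens carfentrazone.

Could I split the difference at pH 5? Weak acid uptake probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, saflufenacil is 96% uncharged at pH 3 and 20% at pH 5, so I would give up about fivefold. The equation doesn't account for carfentrazone, which means I have to find each compound's conditions by testing.

1. I'll order YPGE at pH 3 and pH 6, with the acid added after autoclaving and cooling so the agar still sets.
2. From 100 mM DMSO stocks, I'll add 5 mL of saflufenacil per liter at pH 3 (500 µM) and 1 mL of carfentrazone per liter at pH 6 (100 µM). I'll look for precipitate and note whether our carfentrazone is ester or acid.
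3. Each condition gets a herbicide-free twin with the same pH and DMSO, initially 0.5% and 0.1%. All six PPO strains must grow there, and the empty vector must not.
4. Wild type goes first, in twofold dose steps at both pH values. For each herbicide, I'll keep a combination that leaves almost no growth.
5. Only then will I spot the variants beside wild type, with four biological replicates, each scored against its twin plate.

Fomesafen may leave wild type growing even at 500 µM at either pH, despite its potency on the enzyme. In that case I'll call the plates uninformative and move it to enzyme or plant assays.

These starting values come from qualitative work on one species' PPO1 in one yeast background, so my own titration decides. The final doses won't rank the herbicides or predict field resistance.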